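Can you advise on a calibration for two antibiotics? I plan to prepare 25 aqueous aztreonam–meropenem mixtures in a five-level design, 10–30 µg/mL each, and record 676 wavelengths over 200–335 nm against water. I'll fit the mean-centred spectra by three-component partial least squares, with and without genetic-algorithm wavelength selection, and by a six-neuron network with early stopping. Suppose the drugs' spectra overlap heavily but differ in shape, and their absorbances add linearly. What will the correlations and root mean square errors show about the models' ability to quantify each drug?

Your instrument responds to the summed absorbance of the two drugs. Because their shapes differ and they add linearly, the centred spectra contain two real directions of variation, and both concentrations are recoverable provided your design varies them independently. Heavy overlap amplifies noise but doesn't remove that information.

With 676 wavelengths and 25 mixtures, chance fitting deserves a thought. If the spectra held no concentration information, these models could still produce impressive training correlations, but held-out predictions would have errors around 7 µg/mL or worse, about the same as guessing the mean. For chance to dominate here, noise would have to rival the spectral differences between the drugs. Your concentration range should change absorbance by tenths of a unit, against noise of roughly thousandths, so the first two PLS components will capture real chemistry. The third will mostly collect baseline variation or noise. The genetic algorithm and network have more room to flatter their fitted errors, so compare them on mixtures excluded from fitting, selection and stopping.

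You should see correlations above about 0.99 for both drugs and root mean square errors of roughly a few tenths of a µg/mL, with prediction errors somewhat above calibration errors. Those results will reflect a real ability to quantify each drug in aqueous mixtures over 10–30 µg/mL. Wavelength selection may help slightly by dropping the noisy region near 200 nm, while the network has no nonlinearity to exploit and is unlikely to improve meaningfully on PLS.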